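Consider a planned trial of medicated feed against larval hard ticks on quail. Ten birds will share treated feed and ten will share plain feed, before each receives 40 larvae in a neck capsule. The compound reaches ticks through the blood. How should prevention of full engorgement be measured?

Counting the ticks still attached is convenient, but occupancy is a poor guide to throughput whenever a treatment alters the way out. Cells given an uptake inhibitor can actually contain more uridine, possibly because its exit is blocked too.

On quail, dead larvae may be retained while late attachers disguise the loss of fed ones. On mice, where microscopy also misses many feeders, subtracting successive counts makes an acaricide look better than it is. Suspect this in birds as well.

Base efficacy on recovered replete larvae. House each bird over a separate collecting tray with a water barrier, search twice daily until feeding ends, and compare mean yields per bird. Hold the larvae through molting and compare again. To test the suspicion, check whether birds with steady attachment counts nevertheless yield replete larvae.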